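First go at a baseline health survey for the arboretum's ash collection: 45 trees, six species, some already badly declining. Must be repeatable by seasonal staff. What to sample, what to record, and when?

Survey all 45 trees annually in the same fortnight of July, before autumn leaf fall confuses scoring. Tag and map each, recording species, accession and diameter at a marked 1.3 m.

Score defoliation and dead crown separately in 10% classes. Note epicormic shoots, bark lesions, basal necrosis, fungal brackets and emerald ash borer's D-shaped exit holes. Keep vigorous basal sprouts out of the crown scores, as they can look healthy on trees with severe ash dieback. Photograph each crown from two fixed points. To confirm causes, send freshly affected shoots from two or three trees per symptomatic species to a diagnostic lab.

Give staff a one-page form with reference photographs, and have everyone independently score the same five trees first, since observer differences can mimic decline. Allow a pair three days.

Get badly declining trees near paths assessed by an arborist now, because they can fail without warning.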